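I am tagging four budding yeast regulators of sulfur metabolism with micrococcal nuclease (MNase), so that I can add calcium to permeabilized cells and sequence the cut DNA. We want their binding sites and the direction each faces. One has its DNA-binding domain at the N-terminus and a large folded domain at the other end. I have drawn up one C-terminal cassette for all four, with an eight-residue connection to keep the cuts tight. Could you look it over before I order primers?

That large folded domain could hold MNase away from the DNA, and eight residues may not bridge the gap. You could get a well-expressed, bound protein that never cuts. The other three may gain nothing either, since shortening a linker need not sharpen cleavage.

Build the cassette with about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues, all between factor and MNase. Seek direction by tagging whichever end lies nearest the bound DNA, probably the N-terminus for the protein you singled out. The evidence for this length is limited and the reach explanation is unproven, so test any shorter version beside the long one, protein by protein.

Collect DNA about 30 seconds after adding calcium, and confirm enrichment at known sites. Align strong motif matches (p < 0.001) by strand, subtract an equally normalized free nuclear MNase control, and compare the flanks. One-sided cutting indicates orientation, while symmetric cutting leaves it open. Poor-motif peaks that appear only in longer digests need independent validation.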